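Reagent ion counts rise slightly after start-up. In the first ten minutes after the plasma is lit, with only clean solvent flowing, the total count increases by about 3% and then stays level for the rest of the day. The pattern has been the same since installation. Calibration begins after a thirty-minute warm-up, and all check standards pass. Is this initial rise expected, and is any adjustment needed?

Yes, this is expected, and no adjustment is needed. After the plasma is lit, the torch and interface take several minutes to reach working temperature, while the gas flows and solvent load settle. These changes slightly affect how many ions are formed and transmitted, so a 3% rise that levels off is ordinary warm-up behaviour.

Your routine already allows for it. The signal is stable about twenty minutes before calibration begins, the pattern has not changed since installation, and the passing check standards show that the calibration holds. Keep the thirty-minute warm-up with solvent flowing, and do any routine tuning after it, so that you are optimising the settled instrument. If the plasma goes out during the day, let the count level off again after relighting and run a check standard before continuing.

If you don't already, note the reagent ion count at thirty minutes each day. It takes seconds and gives you a baseline for judging when cleaning is due. I would only look further if settling began to run into your calibration time, the plateau fell steadily over several weeks, or the check standards started to drift. Otherwise, carry on as you are.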